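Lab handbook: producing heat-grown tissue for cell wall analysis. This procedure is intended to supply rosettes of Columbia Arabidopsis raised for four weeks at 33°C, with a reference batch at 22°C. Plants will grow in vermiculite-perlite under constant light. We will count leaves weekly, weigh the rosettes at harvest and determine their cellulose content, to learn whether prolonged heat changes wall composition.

Four weeks at 33°C puts these pots above roughly 32°C, where Columbia appears, on anecdotal evidence, to need humid air to keep growing. Turning up only the temperature risks a harvest of needlessly stalled plants.

1. Establish seedlings for seven days at 17°C. This start works, although others may be equally good.
2. Hold the hot chamber at 80% relative humidity or higher, because this slows water loss from both leaves and mix.
3. If that requires a purchase or a shared chamber, first grow a few seedlings at 33°C for four weeks in three groups: ordinary air with normal watering, ordinary air with sub-irrigation, and humid air with normal watering. Count new leaves to see which provision is necessary.
4. Skip humidification if all grow equally, improve watering if sub-irrigation rescues growth, and lower the temperature if none grows. Humidify if only the humid group grows.
5. Log temperature and humidity beside the rosettes. Keep the 22°C batch near 62% humidity, which matches the drying power of 80% at 33°C.

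Unless the pilot shows otherwise, produce the heated tissue at 80% or above.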